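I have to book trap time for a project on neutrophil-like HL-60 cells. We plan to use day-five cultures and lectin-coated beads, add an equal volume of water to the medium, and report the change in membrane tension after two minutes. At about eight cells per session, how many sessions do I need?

The count depends on the effect I assume, and this effect is supposed to come from enlarging a pleated surface. Pleats that open readily let a surface spread with little added force.

Twice the volume means about 60% more area, well inside a neutrophil's roughly 100% surplus. That is probably why this shock can leave tether force unchanged. If I budget for a large rise, I may end up with too few cells to conclude anything.

Swollen cells needn't be tenser, so I'll design for a null result and, since labs disagree, check it here. I'll book two pilot sessions of before-and-after pulls, including isotonic shams. Their scatter will tell me how many pairs I need for a confidence interval that could exclude a 10% force rise, or 21% in apparent tension. I'll book the rest from that number, plus one session of Arp2/3 inhibition to confirm that we can detect a real change.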